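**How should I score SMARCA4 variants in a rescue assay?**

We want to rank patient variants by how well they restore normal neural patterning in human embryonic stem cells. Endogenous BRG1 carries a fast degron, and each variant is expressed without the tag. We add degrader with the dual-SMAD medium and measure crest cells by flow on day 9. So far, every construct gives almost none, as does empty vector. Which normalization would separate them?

**Best answer:** You first need a defect to rescue. Adding degrader with the cue may let endogenous BRG1 influence the early decision, making even dead variants look functional.

Begin degradation 24 hours earlier, confirm loss and retained pluripotency at induction, and keep dosing. Using empty vector, compare starts from day −1 to day 3. Then hold the start at day −1 and vary washout from day 0 to day 3. This check matters because the timing comes from ACBI1 in one line. Rank variants only once empty vector yields crest and wild type suppresses it.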